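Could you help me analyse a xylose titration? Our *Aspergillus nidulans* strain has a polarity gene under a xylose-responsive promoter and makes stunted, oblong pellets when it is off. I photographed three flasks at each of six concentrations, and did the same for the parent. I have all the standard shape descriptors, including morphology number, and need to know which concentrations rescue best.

Order the concentrations by closeness to the matched parent in diameter, aspect ratio and percentage of fungal area in pellets, examining each separately across flasks. Morphology number, approximately (solidity/aspect ratio)^1.5, may barely move during rescue. Normal hyphae can reappear in scattered clumps, pulling solidity down just as the pellets round up, and the two changes cancel.

If solidity drifts away from the parent, view the margins before penalising that concentration. Look for healthy growth, injury or misdrawn outlines. Evidence for this pattern is slim, so let your images decide whether solidity counts.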